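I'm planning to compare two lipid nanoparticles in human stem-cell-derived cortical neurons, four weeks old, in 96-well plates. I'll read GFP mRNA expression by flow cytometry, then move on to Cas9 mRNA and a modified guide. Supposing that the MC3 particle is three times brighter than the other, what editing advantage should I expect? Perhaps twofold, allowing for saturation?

You're carrying a ratio measured with one payload over to another. That works only if changing the payload affects both vehicles alike. Otherwise their order can flip, which no saturation correction can capture.

GFP needs one short message delivered, whereas editing needs a long one and a small guide active together. Your estimate could therefore favour the weaker editor. In human neurons, even a fourfold brighter particle can edit less than half as well, probably through differences in RNA packaging, protection or release. How often is unknown, so I can predict neither the size nor the direction of your difference.

Keep both particles and measure it. Load Cas9 mRNA and guide at equal mass, and treat at least three wells each with 125 ng total per 20,000 cells, adding a lower dose. Sequence at two weeks, check viability, and take the ratio of mean indel fractions at each dose.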